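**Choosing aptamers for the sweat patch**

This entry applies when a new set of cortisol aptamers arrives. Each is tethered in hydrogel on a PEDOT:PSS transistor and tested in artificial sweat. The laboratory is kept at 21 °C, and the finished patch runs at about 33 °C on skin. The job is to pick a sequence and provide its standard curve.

Screen across temperatures, and calibrate at skin temperature.

1. Titrate every candidate in triplicate at 21, 25, 30, 33 and 37 °C, with a nonbinding control. The signal reflects shape change, which temperature can erase or reverse while binding continues.
2. Keep sequences that respond reproducibly around 33 °C, in either direction, because silence on the bench does not predict silence on skin.
3. Fit the signed output change at 33 °C against concentration c using S = Smax·c/(K + c). Rezeroing a room-temperature curve cannot correct its sign or sensitivity.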